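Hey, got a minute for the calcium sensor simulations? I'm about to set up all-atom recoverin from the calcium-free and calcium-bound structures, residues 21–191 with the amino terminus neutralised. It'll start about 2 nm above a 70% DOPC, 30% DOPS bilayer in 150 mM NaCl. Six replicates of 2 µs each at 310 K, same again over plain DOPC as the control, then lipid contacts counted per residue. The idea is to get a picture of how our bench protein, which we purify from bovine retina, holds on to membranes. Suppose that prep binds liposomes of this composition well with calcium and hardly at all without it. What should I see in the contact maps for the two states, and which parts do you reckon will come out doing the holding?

The first thing I'd check is whether the simulated molecule carries what your bench protein binds with. A standard protein setup assumes the amino acid chain is the whole story, but retinal recoverin has a myristoyl or related fatty acyl group on Gly2. Without calcium, that chain is buried in the protein. With calcium, it swings out and inserts into the bilayer, which is the main basis of the switch you see with liposomes. Starting at residue 21 removes the chain, the helix carrying it, and Lys5 and Lys11. Neutralising the new terminus replaces none of that, and stopping at 191 also removes the lysine-rich tail.

Could the remaining core reproduce the switch anyway? Calcium exposes a hydrophobic groove and makes the protein less negative, so some difference is possible. But that groove mainly binds rhodopsin kinase, and unacylated recoverin binds membranes poorly. At 150 mM salt, the screening length is about 0.8 nm, so I'd expect basic patches to give only modest attraction to PS. Starting 2 nm away in a small box will produce plenty of encounters, which can look like binding in a contact count.

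So I'd expect patchy, mostly transient contacts in both states, more on DOPC/DOPS than on DOPC, without the clear calcium switch of your prep. Surface lysines and arginines, plausibly Lys22, Lys37, Arg43 and Lys84, will appear to do the holding, perhaps along with the artificial cut end. Some may really help orient the protein, but the main anchor cannot appear in your maps.

Before running, rebuild residues 2–202 with myristoylated Gly2, keeping the chain buried in the calcium-free state and extruded in the calcium-bound state. Include some calcium-bound starts with it already inserted, since insertion may be missed in 2 µs, and count its contacts too. That model should show the acyl chain anchoring, with nearby basic residues gripping PS.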